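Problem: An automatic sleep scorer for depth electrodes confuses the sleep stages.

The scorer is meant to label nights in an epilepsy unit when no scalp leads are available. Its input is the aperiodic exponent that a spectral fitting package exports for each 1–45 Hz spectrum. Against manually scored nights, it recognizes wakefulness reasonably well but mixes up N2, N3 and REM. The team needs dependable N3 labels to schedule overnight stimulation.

Cause: Intracranial signals produce spectra that are fairly flat at low frequencies and descend beyond a knee. Sleep stage mainly moves that knee. If the package models it, the exported exponent distinguishes waking from sleep but is almost constant across N2, N3 and REM. The familiar stage rankings of broadband and 30–45 Hz slopes do not apply to this parameter, so tuning the classifier will achieve little.

Remedy:

1. Confirm that the package fits log10 P(f) = b − log10(k + f^χ) with k free.
2. Convert each fit to knee frequency, k^(1/χ), and use this as the leading feature. Low values point to N3.
3. Retain χ for detecting wakefulness.
4. Mark knees below 1 Hz or above 45 Hz as unreliable.
5. Expect N2 and REM to remain harder to separate. A straight-line exponent may help prediction, though it partly repeats the knee's information.

Verification: The underlying pattern is exploratory and does not guarantee accuracy on single epochs. Validate on manually scored patients withheld from training before timing any stimulation.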